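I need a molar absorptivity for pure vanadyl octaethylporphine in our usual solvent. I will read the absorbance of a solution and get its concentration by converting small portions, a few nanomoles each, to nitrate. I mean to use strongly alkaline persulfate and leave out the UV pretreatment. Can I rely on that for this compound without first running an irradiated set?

Yes. With no irradiation, 0.05 M K2S2O8 in 0.5 M NaOH turns nearly all of this pure compound's nitrogen into nitrate. Six hours under the lamp would cost most of a day and bring extra solvent nitrogen with it.

What matters most is that I use this particular recipe. A less alkaline one is reported to give a poor yield without UV, and any shortfall would make my concentration too low and my absorptivity too high.

I will dry each portion under high-purity N2 and add reagent containing 1.35 g recrystallized K2S2O8 and 2.0 g NaOH per 100 mL. For heating, I will start with 55 min at 120°C, an autoclave setting taken from bulk particle work. Equal volumes of solvent will go through every step as blanks. Each molecule has four nitrogen atoms, so concentration is blank-corrected moles of nitrate divided by four and by the portion's volume. Absorptivity is then absorbance divided by concentration and path length.

A natural extract, another pigment or a heavy load would keep its UV step until irradiated and unirradiated splits matched in yield and δ15N. My small, pure portions can go straight to digestion.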